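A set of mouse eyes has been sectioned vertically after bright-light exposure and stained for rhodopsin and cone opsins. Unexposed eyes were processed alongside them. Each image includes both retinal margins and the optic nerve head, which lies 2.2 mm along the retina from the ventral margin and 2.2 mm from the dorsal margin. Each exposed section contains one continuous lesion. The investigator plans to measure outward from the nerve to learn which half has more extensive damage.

The calculation follows from the geometry. Sectioning the retinal cup produces an arc of length L. Let position run from 0 at the ventral margin to L at the dorsal margin, so that the halves meet at L/2. A damaged patch crossed by the section becomes an interval from a to b.

Now place the nerve at n. Dividing there assigns a point to the wrong half only if it lies between n and L/2. This matters in adult zebrafish, where the nerve is ventral and a central band of rod damage can fall in that gap, making ventral damage appear dorsal.

Here, L is 4.4 mm and n is 2.2 mm, so n equals L/2. There is no gap, and the investigator should measure from the nerve as planned.

1. Mark a and b along the arc for each labeled cell type. Where loss is graded, apply a fixed threshold, such as at least 50% less signal than at matching positions in unexposed eyes.
2. Find the overlap between the lesion and the ventral half. It starts at a and ends at b or n, whichever comes first, and cannot be negative. Thus V = max(0, min(b, n) − a).
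3. Apply the same reasoning dorsally, where the overlap starts at the larger of a and n. Thus D = max(0, b − max(a, n)).
4. Confirm that V + D equals b − a. Divide each extent by 2.2 mm and multiply by 100 to obtain the percentage of that half affected.
5. Compare the two percentages within each animal, keeping cell types separate. Move the divider by the tracing error to see whether the difference holds.

These values describe how far damage spreads. If severity is also wanted, count cells at equal distances on either side of the nerve and compare them with matching control positions.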